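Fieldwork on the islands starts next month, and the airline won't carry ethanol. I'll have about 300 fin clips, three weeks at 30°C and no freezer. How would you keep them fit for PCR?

I would use DESS, which is 20% DMSO and 0.25 M EDTA, saturated with salt. It is nonflammable and keeps fin clips fit for PCR for months without refrigeration.

For a litre, stir 93 g of disodium EDTA dihydrate into 500 ml of water, adding NaOH until it dissolves at pH 8. Make up to 800 ml, add 200 ml of DMSO, then add NaCl until some stays undissolved. Prefill 2 ml screw-cap tubes with O-rings, using 1.5 ml each, and take the safety data sheets for the airline's approval.

Keep clips to about 5 mm square and submerge them immediately, since too much tissue is the usual cause of failure. Clean the scissors between fish, wear gloves and store the tubes in shade. DMSO lifts marker ink, so use resistant labels. Back home, freeze the tubes and rinse each clip before extraction, as salt and EDTA can inhibit PCR.

If liquids are refused altogether, dry the clips on filter paper in individual envelopes, sealed in a box with plenty of indicating silica gel. This works well provided they dry within a day, and makes a cheap duplicate set anyway. RNAlater is only worth its cost if you also need RNA, which would need cold storage.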